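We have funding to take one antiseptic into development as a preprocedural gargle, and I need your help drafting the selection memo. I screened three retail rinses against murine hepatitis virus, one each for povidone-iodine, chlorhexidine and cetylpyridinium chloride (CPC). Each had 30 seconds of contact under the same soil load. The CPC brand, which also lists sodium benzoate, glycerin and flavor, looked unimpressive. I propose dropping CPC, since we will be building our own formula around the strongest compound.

Keep CPC on the shortlist for now. You have ranked products, and the compounds could rank differently because excipients can inhibit them. Benzoate in particular can make CPC look far weaker than it is.

Before writing the memo, retest each active by itself beside its retail rinse, at matching concentration, pH, soil and exposure. Then restore suspect excipients individually, beginning with benzoate in CPC. If that pulls CPC down to the brand's level, you have a reason to choose another preservative. Select from the results for the actives alone, and verify the winner in your finished gargle.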